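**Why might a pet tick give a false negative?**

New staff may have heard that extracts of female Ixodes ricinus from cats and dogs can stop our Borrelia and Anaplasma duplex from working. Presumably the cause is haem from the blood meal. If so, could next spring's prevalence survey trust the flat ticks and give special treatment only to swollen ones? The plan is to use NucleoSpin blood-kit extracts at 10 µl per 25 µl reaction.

Flat ticks cannot be exempted, because complete blocking occurs at every feeding stage. An inhibitor in the extract is responsible, but it has not been identified. Early feeding might introduce or activate it, though field origin or handling could also explain it.

1. Select about 20 negative extracts from both hosts, flat through engorged. Not all labs see the same results, so we need our own count.
2. Spike the master mix with both targets, close to relevant loads but reliably detectable. A missing curve then points to the extract.
3. Run 10 µl and 2 µl of each beside a spike-only control. Score failures and delays by target, as the two can fail separately.
4. If none occur, stay at 10 µl with periodic checks, because 20 extracts can miss an uncommon problem.
5. If 2 µl is still inhibited, try more dilution or re-purification and respike to see whether it helped.
6. If 2 µl clears the problem, retest every extract negative for either target at that volume, however flat the tick, and add any new positives before calculating prevalence.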